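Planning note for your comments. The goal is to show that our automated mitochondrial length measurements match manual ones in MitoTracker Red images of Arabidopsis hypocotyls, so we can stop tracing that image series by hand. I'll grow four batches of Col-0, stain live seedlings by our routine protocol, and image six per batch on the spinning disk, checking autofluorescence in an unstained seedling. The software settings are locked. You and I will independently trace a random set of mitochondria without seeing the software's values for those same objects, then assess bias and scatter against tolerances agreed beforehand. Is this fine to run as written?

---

What differs between the two sets of measurements, apart from who or what makes them? Very little, as far as I can see. The software and the tracers work on the same objects in the same images. Could the dye alter mitochondrial shape, or could movement blur the outlines? Either is possible, but both methods would receive the same altered picture. That would matter for a claim about true length in the plant. Your claim is only that software can replace tracing in this series.

Is manual tracing a fair reference? It has its own error, but we will trace independently, so our disagreement will show how large that error is. Could we drift toward the software's answers? We won't see them. Could the software be tuned to match us? Its settings are locked. Could we favor easy objects? Random selection prevents that.

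What about chloroplasts being mistaken for mitochondria? Hypocotyls do contain chlorophyll, but the unstained seedling will show whether it reaches this channel. Plastids are also usually much larger, so I consider this a small risk.

Is the sample broad enough? Mitochondria within one seedling are not fully independent. However, twenty-four seedlings from four batches should cover ordinary variation in your staining and imaging. Is the comparison the right one? Yes. Correlation alone could hide a steady offset, whereas bias and scatter judged against preset tolerances test directly whether one method can stand in for the other.

I find nothing likely to make the agreement misleading, and I am fairly confident of that. Run it as written. If the results fall within the tolerances, you can stop tracing that series by hand.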